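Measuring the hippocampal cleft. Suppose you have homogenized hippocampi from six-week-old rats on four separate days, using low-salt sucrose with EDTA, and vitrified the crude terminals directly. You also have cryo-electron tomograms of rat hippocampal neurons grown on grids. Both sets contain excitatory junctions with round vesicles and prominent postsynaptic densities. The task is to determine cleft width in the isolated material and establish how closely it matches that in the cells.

The answer depends chiefly on what remains of the postsynaptic cell. In a synaptoneurosome, the terminal faces a sealed compartment, and the cleft tends to stay within a nanometer or so of the intact width of roughly 31 nm. In a synaptosome, it faces an open membrane patch, and the cleft can be around 40 nm. Vesicles and densities may look normal in both, so averaging all the handsome junctions can give a width that describes neither.

1. Keep both kinds in the sample. The supernatant from a spin at 800 g for 10 minutes contains them together. Image enough of each to allow for more scatter than in cultures.
2. Classify before measuring. Follow the postsynaptic membrane slice by slice, recording it as sealed if it closes, open if it has free edges, and uncertain if you cannot tell.
3. Use the same landmarks throughout. Distances between bilayer centers exceed those between facing surfaces by about 4–5 nm.
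4. Tabulate each class separately. If a fraction f is open, a pooled mean will be roughly 32 + 8f nm and will drift with the mixture.
5. Subtract the sealed mean from the open mean for each day's preparation, and check that the difference repeats. This is your internal control, since the two classes share the age, buffer and imaging conditions that confound comparison with cultures.
6. Compare the sealed class with the cultured synapses. If both isolated classes depart from the cultures, investigate buffers, tissue source and measurement settings.
7. Quote native spacing from intact synapses, or from sealed terminals that match them. Save the thinner, less crowded synaptosomes for receptor averaging.

These expectations have a narrow experimental basis, and the ranking is more dependable than the numbers. Widening may be absent in purified terminals returned to physiological saline, its mechanism is untested, and it should not be assumed for inhibitory junctions.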